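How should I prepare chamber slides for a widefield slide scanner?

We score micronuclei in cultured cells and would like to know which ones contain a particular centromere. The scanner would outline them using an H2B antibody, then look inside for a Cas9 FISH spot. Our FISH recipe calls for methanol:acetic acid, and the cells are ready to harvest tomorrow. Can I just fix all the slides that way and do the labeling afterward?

Best answer: Finish the H2B staining, secondary antibody included, on methanol-fixed cells before they touch acid. Starting with your FISH fixative pulls histones out, leaving little for the scanner to outline. Once staining is complete, it tolerates fresh 1:1 methanol:acetic acid for 20 minutes at −20°C without crosslinking, though contrast may suffer. Then rinse three times in PBS and hybridize. People's experience varies, so compare your finished slide with a methanol-only one. H2B should follow the DNA stain, and a diffuse peripheral signal suggests extraction.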